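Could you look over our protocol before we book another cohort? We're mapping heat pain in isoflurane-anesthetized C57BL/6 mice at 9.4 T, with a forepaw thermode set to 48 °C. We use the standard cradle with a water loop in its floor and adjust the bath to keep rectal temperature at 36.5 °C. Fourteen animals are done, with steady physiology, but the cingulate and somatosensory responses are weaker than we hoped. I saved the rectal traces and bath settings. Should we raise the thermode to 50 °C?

Before raising it, measure the temperature under the mouse. Your floor replaces heat lost from most of the body through one small area of skin. In that kind of cradle, the interface can reach 44–47 °C while the core is normal and the back is about 35 °C. Since heat nociceptors become active around 40–42 °C, the belly may be receiving continuous noxious input, which could inhibit the forepaw response. A hotter thermode would leave that in place.

1. Calibrate thin fiber-optic probes, including inside the magnet. Some read several degrees low at your field strength.
2. Recreate your sessions with the same cradle, coil and bath settings. With a mouse in the bore and its rectal temperature steady, measure between skin and floor directly over the water loop. This is the crucial site. Also record the underside at mid-trunk and at the front, plus the back, scalp and air, and report each separately.
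3. If any contact is above about 39 °C, cut heat loss so that the floor can run cooler. The best arrangement is a grid inside a chamber with independently heated floor and shell, keeping the air near 36 °C. A heated coil shield helps, but can still leave a spot around 40 °C.
4. Verify that rectal, back and belly readings all remain within about 0.5 °C of target.
5. Measure the stimulus at the paw and compare it with those sites. It may fall a couple of degrees short of the setting, making it no hotter than your original floor.

Report the recreated measurements alongside your fourteen completed animals. If you can't obtain them, say that skin temperature was unmeasured and that comparable cradles give about 35 °C dorsally and ventral hot spots of 40–47 °C, with your type at the upper end. Acknowledge the possible confound either way.

Interface readings may overstate the heat at the receptors, and the effect on fMRI responses is untested. Keep the thermode unchanged and compare the two warming arrangements to see whether it matters for your signal.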